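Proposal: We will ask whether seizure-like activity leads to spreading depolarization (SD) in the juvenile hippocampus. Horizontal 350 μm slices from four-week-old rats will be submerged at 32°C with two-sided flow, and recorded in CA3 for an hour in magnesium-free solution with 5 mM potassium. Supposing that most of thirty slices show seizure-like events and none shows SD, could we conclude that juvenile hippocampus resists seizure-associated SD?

Review: This treats an absence in one preparation as a property of the tissue in general. Where a setup seldom produces an event anyway, a blank result will appear whether or not the hypothesis is true.

Your setup is of that kind, so you would credit age with something that older submerged rat slices also show. The predicted result would only put the SD rate below about 10% in these conditions, and less tightly if slices cluster by animal.

In this solution, SD depends largely on species and chamber, although the mechanism is unsettled. Submerged rat slices give seizure-like events about 75% of the time and rarely SD. Mouse slices give SD about 80% of the time with two-sided flow, and 20% without. Please interleave mouse slices on your rig as a positive control, which should show SD, and confine any negative claim to submerged rat slices. To test age, compare juvenile and older mice with two-sided flow.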